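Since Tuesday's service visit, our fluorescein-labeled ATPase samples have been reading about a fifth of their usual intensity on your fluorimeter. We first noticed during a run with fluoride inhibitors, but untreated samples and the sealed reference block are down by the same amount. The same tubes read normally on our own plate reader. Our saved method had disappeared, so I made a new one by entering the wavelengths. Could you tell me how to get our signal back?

Your new method is most likely using default slit widths or a lower detector voltage, since entering the wavelengths would not restore either. The equally dim reference block and normal plate readings show that your samples are fine.

Open a data file from before Tuesday, as the settings are usually stored in its header or properties. Copy both slit widths, the detector voltage or gain, integration time, filter settings and any reference correction. If you have no old file, start at 495 nm excitation and 520 nm emission with 5 nm slits, then raise the voltage until your brightest sample sits comfortably within the linear range. Halving a slit can cut the signal two- to fourfold, so a small difference could explain your loss.

Then reread the reference block. If it is back to its usual value, you can carry on. If it stays low with the old settings, check for an attenuator or polarizers left in the beam, and make sure the cuvette holder is seated properly. Failing that, send us the old and new block readings with their settings so that we can have the engineer check lamp alignment. Avoid compensating for an optical fault with extra gain, which will leave your data noisier.

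Once the signal is back, export a copy of the method and record the block reading with it.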